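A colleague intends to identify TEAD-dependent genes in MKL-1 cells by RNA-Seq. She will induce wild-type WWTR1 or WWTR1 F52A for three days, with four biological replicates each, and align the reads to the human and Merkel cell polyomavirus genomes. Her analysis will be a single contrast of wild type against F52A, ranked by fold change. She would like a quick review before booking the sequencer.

The viral reads are where this design will visibly mislead. F52A raises T antigen transcripts in MKL-1 and wild type roughly halves them, so her contrast merges two opposite effects into one oversized repression.

She should add induced GFP in the same vector, plus uninduced cultures of every line, and call each construct's hits against induced GFP. F52A then tests TEAD dependence: a wild-type hit is discarded only if the mutant moves it the same way. Discarding every shared hit would lose genes such as large T that move in opposite directions.

Is this certain to give a clean baseline? No. Doxycycline or overexpression could itself shift T antigen, and the lines could start at different levels. The uninduced cultures let her check both. If starting levels differ, she should calculate log2(induced/uninduced) per line and subtract the GFP value.

Her original contrast, though, is known to overstate T antigen repression. She should add the GFP line before booking the run.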